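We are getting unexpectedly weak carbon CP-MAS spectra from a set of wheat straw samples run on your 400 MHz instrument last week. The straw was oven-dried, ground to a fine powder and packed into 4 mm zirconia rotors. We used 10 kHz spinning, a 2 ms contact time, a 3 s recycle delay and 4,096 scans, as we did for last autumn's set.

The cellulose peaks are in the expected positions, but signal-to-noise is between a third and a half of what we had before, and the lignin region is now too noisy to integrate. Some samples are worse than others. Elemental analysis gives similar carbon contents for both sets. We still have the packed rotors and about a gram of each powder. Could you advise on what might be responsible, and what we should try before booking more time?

The variation between samples makes me suspect iron from the grinder or from soil. Small amounts can shorten proton T1 rho, so signal decays during the contact time while carbon content stays the same. Different moisture levels or a poor CP match are also possible.

Before booking, pass a strong, wrapped magnet over each powder, compare the packed sample masses and measure loss on drying. Send your best and worst samples, plus any autumn material, for iron and manganese analysis, since the magnet can miss these.

A short instrument check should then separate the causes:

1. If the worst sample has a much shorter T1 rho than the best, iron is likely. Try a 0.5 to 1 ms contact, and prepare future samples from rinsed straw ground in agate or zirconia.
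2. If a 10 s delay gives clearly more signal per scan, harder drying has probably lengthened proton T1. Use a longer delay or condition all the powders at one humidity.
3. If our glycine standard is also weak, we need to reset the match and decoupling. We should also check tuning on each rotor.

Please keep the rotors packed, and tell us before spinning any whose powder responds to the magnet. Changing the contact time alters the apparent lignin to cellulose ratio, so rerun some autumn samples for comparison.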